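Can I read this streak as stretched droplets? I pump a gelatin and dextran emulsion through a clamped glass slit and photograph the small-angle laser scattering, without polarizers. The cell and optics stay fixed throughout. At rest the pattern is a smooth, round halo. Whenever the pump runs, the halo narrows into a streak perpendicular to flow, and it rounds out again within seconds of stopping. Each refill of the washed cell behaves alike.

Yes, you can. Glass and optics can make streaks of their own, and in a rheometer these may come and go as rotation carries different patches of plate through the beam. That calls for sample-free images at several plate angles. Your beam, however, always crosses the same glass, which gives no streak at rest, and your pattern reproducibly follows the pump. Go ahead and plot intensity against azimuth as usual. A streak perpendicular to flow indicates micron-scale domains elongated along flow, as expected for stretched droplets.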